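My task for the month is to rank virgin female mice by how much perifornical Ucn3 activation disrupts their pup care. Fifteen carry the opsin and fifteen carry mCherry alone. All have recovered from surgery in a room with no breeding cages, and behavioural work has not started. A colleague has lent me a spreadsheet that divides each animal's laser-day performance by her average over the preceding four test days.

A quick ranking from that spreadsheet could label susceptible females resistant. Four unstimulated days would teach parenting, and even one can leave stimulation unable to override it.

So their first pups must come with the laser. After pup-free habituation, both groups will get ON, OFF, ON, a day apart. I will limit each exposure to two young pups for five minutes, ending it immediately for biting. I expect the deficit chiefly on day three and will test the group-by-session interaction.

For ranking, I will take d = OFF − second ON for fraction retrieved and for fraction of time in the nest with pups. Each becomes z = (d − mean control d) / s, with s the pooled within-group standard deviation of d. Their average rises with suppression.

This score is unvalidated. I will trust it only if controls improve, opsin scores spread more widely than control scores, latencies agree, and movement, expression and placement do not explain it. A group deficit during OFF would suggest that carryover is shrinking the scores.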